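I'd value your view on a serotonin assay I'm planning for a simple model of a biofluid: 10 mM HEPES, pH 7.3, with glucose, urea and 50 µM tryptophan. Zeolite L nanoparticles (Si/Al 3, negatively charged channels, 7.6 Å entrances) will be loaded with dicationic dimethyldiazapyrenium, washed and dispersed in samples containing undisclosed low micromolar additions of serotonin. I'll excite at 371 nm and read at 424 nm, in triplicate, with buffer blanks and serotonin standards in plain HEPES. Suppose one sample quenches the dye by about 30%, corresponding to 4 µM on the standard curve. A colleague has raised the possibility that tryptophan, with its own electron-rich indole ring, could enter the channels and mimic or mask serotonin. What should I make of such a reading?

I start with why serotonin binds. Its indole can stack against the dye and quench it, but uptake into these narrow, anionic channels depends strongly on its positive charge. Tryptophan shares the ring, yet at pH 7.3 it is a zwitterion. Entering would mean partly dehydrating a carboxylate and placing it against a negatively charged framework, with no net charge to drive ion exchange.

Could its excess make up for that? At 50 µM against 4 µM, it would need about 8% of serotonin's potency to explain the whole signal, or about 1% to shift the result by 0.5 µM. I would roughly expect the charge penalty to weaken binding by hundreds of times or more, leaving a small error at most. Masking also requires it to occupy the channels, so that fails for the same reason.

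Might it interfere from outside? Tryptophan absorbs near 280 nm and negligibly at 371 or 424 nm, so it won't appreciably fluoresce or filter the light. At 50 µM it is also far too dilute for meaningful collisional quenching, especially of an enclosed dye.

Lastly, I consider whether standards in plain HEPES match the samples. Glucose and urea are neutral, and this mixture adds no salts or amines to compete for the channels, so the calibration should transfer.

I would take the 30% quench as about 4 µM serotonin. A serotonin-free sample of the mixture would readily show your colleague the tryptophan contribution, which I expect to be negligible.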